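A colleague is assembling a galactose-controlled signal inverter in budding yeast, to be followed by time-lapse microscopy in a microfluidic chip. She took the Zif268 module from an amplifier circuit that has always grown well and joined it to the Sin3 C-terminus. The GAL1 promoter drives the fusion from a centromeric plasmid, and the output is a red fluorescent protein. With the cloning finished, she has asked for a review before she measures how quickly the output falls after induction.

A hasty reading would credit any change in fluorescence to the inverter, when the cells may simply have stopped growing. Direct fusions of Zif268 to the Sin3 C-terminus or Tup1 can cripple growth even at moderate expression. Zif268's nine-base site occurs by chance dozens of times in the genome, and the fusion probably silences essential genes. The healthy amplifier never tested that risk, and inducible expression is not a proven safeguard.

She should rebuild on TetR, whose 19-base operator is far more selective and which allows normal colony growth with these corepressors. The order is TetR, a linker with an SV40 nuclear localisation signal, and Tup1, which represses much more strongly than the Sin3 fragment. The output promoter needs four tet operators, and that promoter without repressor is her baseline. She should confirm that 50 µM tetracycline restores the signal.

The growth evidence is only qualitative, and GAL1 is much stronger than the HAC1 promoter that normally suffices. Before loading the chip, she should therefore compare both fusions with empty vector on galactose, in her final strain.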